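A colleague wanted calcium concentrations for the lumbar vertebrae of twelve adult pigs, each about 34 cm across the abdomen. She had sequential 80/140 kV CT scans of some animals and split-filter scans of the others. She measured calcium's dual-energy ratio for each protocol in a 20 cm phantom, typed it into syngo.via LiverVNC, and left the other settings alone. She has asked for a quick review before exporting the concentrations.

Switch off the iodine beam-hardening correction, then remeasure each ratio (the slope of low-energy against high-energy HU) and calibrate concentration in a pig-sized phantom. The correction applies iodine's size adjustment, which overshoots for calcium. Compare both phantom sizes before predicting the error, because a larger object can raise the sequential ratio yet lower the split-filter ratio. As configured, expect the sequential scans to leave calcium unsubtracted and read about a fifth low, while the split-filter images may saturate bright or dark. Evidence beyond one scanner is lacking, so confirm with known inserts.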